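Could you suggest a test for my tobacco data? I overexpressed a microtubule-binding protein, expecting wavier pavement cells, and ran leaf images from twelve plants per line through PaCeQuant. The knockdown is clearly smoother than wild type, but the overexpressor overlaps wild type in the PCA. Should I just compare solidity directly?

Check which cells were measured first. PaCeQuant can miss large, strongly lobed cells, which could hide your overexpressor's phenotype while sparing the knockdown's. A direct test would inherit that loss. The evidence is slim and from Arabidopsis, so examine your own images.

With genotypes concealed, trace all complete, focused cells touching each field's diagonal in ImageJ. Compare solidity (area / convex hull area) between those PaCeQuant found and missed, then between lines, using plants as replicates. Trust the tracings if detection tracks shape or the methods disagree. Accept no change only if their confidence interval excludes a meaningful effect.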